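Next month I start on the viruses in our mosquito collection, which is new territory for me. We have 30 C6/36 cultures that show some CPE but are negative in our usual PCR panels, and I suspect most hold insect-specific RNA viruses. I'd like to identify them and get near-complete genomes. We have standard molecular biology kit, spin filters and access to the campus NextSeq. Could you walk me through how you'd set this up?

I'd sequence randomly primed RNA from nuclease-treated supernatants, piloting six cultures first. Work at BSL-2, or higher if local risk assessment requires, since some could contain vertebrate pathogens.

1. Harvest at clear CPE and freeze spare supernatant and cells. Include a water blank and uninfected C6/36, since cell stocks can carry their own viruses.
2. Clarify at 3,000 x g for ten minutes and filter at 0.45 µm. Concentrate a few millilitres to about 250 µL on a 100 kDa spin filter.
3. Digest free nucleic acid with Benzonase, around 250 U/mL with 2 mM magnesium, for an hour at 37°C.
4. Extract without poly(A) carrier, then treat with DNase. Keep some untreated extract to check for densoviruses.
5. Heat half the RNA to 95°C and snap-cool to denature dsRNA, then recombine. Make low-input libraries with unique dual indexes and no poly(A) selection, which misses many viruses.
6. Aim for 5 million 2 x 150 read pairs each.
7. Trim with fastp, subtract Aedes albopictus reads, assemble with SPAdes and search with DIAMOND blastx, since protein searches find divergent viruses.

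Expect mixed infections, and keep unmatched contigs because they may be additional segments. Remap reads to check each genome, and confirm by RT-PCR in the original culture.

If a supernatant yields nothing, try rRNA-depleted RNA from the cells.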